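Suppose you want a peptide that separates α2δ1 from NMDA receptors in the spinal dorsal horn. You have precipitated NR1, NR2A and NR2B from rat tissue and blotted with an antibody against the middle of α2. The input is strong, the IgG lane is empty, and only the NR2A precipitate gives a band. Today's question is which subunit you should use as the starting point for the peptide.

Before you answer NR2A, ask what those empty lanes establish. Each subunit may associate with a differently modified pool of α2δ1, and your antibody may see only one. A strong input shows only that some of the protein is detectable.

So divide each reduced eluate among three blots, each with input and IgG controls. Probe for the α2 N terminus as your main readout, for δ1 as confirmation, and for the middle of α2 as a supplement. Use gradient gels and 0.2 µm PVDF to retain the small δ1 chain.

Count a subunit as associated whenever the first two signals reproducibly exceed IgG, whatever the third shows. Call it negative only if all three fail despite good bait capture. Your empty NR1 lane should already bother you, because assembled receptors contain NR1.

Evidence for this problem is thin, and masking by sugars is unproven, but these blots test your own samples directly. If all three subunits score positive, you have lost your reason to build the peptide around NR2A alone.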